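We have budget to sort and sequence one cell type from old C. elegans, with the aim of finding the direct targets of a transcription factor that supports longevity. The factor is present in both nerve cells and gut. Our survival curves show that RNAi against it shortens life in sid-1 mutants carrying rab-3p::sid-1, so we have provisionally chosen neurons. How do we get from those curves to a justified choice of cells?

Start with what produces a survival curve. Feeding RNAi acts in cells that can import the silencing signal, and in this strain those are mainly cells making SID-1. Lifespan reflects knockdown over the whole treatment. The candidate tissues are therefore all those that expressed the transgene at any time during it.

For *rab-3*, that means neurons early and potentially intestine from about adult day 5. Thus:

observed effect = neuronal contribution + intestinal contribution + any interaction.

One comparison cannot separate these terms. Removing the transgene removes them all together, so that control cannot separate them either.

Two measurements follow. First, establish whether the intestinal term can exist. Image the promoter's reporter on days 1, 5 and 10 against age-matched nontransgenic animals, test *elt-2*, *bli-3* and *unc-112* RNAi, and, crucially, measure reporter silencing inside and outside neurons in old adults. Include RNAi-competent and unrescued controls, checking unrescued lifespan too. Few constructs have been characterized, so test yours.

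Second, probe the intestinal term with *nhx-2p::rde-1* rescue. Sort neurons if silencing stays neuronal or verified gut knockdown leaves lifespan unchanged. If gut knockdown reproduces the effect, intestine is the better-supported choice, although neurons may still matter.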